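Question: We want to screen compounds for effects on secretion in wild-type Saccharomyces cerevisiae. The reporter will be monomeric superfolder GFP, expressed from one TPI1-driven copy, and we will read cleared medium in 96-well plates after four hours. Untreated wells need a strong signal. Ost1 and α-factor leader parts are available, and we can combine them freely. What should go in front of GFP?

Best answer: Many people would worry about GFP misfolding in the endoplasmic reticulum (ER), but the superfolder variant folds well there. I would think harder about combining parts freely. Two improvements need not add up when both relieve the same blockage. Once the first has cleared it, the second may contribute only new opportunities for loss.

Here the blockage is ER entry. The α-factor signal peptide acts after translation, and its pro region helps this GFP chiefly by getting it through that route. The Ost1 signal avoids the difficulty by acting during translation. An Ost1–pro hybrid does leave the ER faster, but this buys no yield, probably because ordinary bulk flow is enough. For reasons still unclear, it also loses more to the vacuole through the sorting receptor Vps10. Although it works well in Pichia, it could weaken your control signal and shrink the range over which you detect inhibition.

Start with Ost1 fused directly to mature GFP. Preserve the signal peptidase cleavage site, and include no pro region, Kex2 site or spacer. Other labs have had mixed outcomes with different proteins, so run a pilot against the hybrid and the complete α-factor leader at the expression level you will screen with. Immunoblot both cells and medium, and adopt the direct fusion once you have confirmed that it gives the strongest secreted band of the right size.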